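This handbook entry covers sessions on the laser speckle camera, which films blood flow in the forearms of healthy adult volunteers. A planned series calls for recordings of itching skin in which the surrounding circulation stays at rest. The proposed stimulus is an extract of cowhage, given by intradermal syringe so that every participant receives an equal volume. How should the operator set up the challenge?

1. Keep cowhage on spicules, where vasodilation covers about 1 cm². Injected, it flares over roughly tenfold that area. If the extract recruits mechano-insensitive C-fibres, as seems likely, that explains the spread.
2. For syringe delivery, substitute β-alanine or BAM8-22, because both itch without widespread flare. A usable BAM8-22 dose is 50 µL at 0.04 mg/mL.
3. Film vehicle and histamine sites too, to show the needle response and confirm flare detection.
4. Accept a recording only when the participant itches and raised flow stays local.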